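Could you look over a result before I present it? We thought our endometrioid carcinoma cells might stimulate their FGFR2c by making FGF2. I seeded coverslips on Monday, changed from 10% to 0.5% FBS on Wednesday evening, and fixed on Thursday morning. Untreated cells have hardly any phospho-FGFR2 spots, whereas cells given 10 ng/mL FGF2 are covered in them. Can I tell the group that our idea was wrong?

Calling this negative could dismiss a real loop. Wednesday's medium change may have suppressed the cells' FGF2, and your positive control only shows that the receptor can respond.

Repeat with your main coverslips in 10% FBS and companions in 0.5% for 16 hours. In both, stain untreated cells for FGF2 and measure phosphorylation with and without added ligand and 300 nM infigratinib. If starvation lowers both FGF2 and inhibitor-sensitive basal signal, suspect an interrupted loop and confirm by knockdown. Experience across labs is mixed, and some FGF loops withstand starvation, so let this comparison decide.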